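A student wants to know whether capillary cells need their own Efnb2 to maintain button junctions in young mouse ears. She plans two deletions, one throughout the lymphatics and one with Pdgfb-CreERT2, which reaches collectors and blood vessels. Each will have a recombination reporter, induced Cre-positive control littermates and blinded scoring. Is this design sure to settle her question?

**What would a hasty reading get wrong?** It would take abnormal buttons after pan-lymphatic deletion as proof of a local requirement. Buttons also become disorganized with the capillary-sparing driver, probably through collector damage.

**Will running both deletions guarantee an answer?** No. When both disturb capillaries, a local requirement remains possible but unproven.

**What should she do?** She should run both and compare each group's capillaries with those of its controls. If both are abnormal, she should report that capillaries depend on Efnb2 in the targeted cells and withhold the cell-autonomous claim.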